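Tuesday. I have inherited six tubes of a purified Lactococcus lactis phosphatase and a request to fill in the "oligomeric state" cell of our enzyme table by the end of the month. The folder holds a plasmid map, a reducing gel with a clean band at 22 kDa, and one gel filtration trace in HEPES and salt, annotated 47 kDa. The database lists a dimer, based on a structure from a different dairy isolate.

It is tempting to type "dimer", but what have I actually got? The trace tells me how large the particle behaves after dilution on a column. An elongated monomer, a trimer reading low or a fast-exchanging blend might all land near 47 kDa. The structure can only back me up if it describes my protein, and it comes from another isolate.

So I will have the plasmid sequenced and line it up against the crystallised chain, marking every cysteine gained or lost. One can be enough to change the assembly. I don't expect that, but the existing gel was reduced and would have hidden any disulfide. I will rerun it with a non-reduced lane. If linked pairs show up, I need native masses in the presence and absence of DTT, with a cysteine-to-serine mutant as a fallback.

Most of my effort should go into measuring mass without relying on shape. Mass photometry is a poor fit, since my monomer is under its 30–40 kDa floor and a dimer barely clears it. I will book native MS, swap into a volatile buffer and try 0.5, 5 and 30 µM, remembering that peak heights are merely relative. MALS in HEPES will be my cross-check at an overlapping concentration, though it will average anything unresolved.

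I will read each dilution fresh and after a few hours. If monomer grows at the expense of dimer, I can estimate Kd = [monomer]²/[dimer]. If both persist in the same ratio, I will suspect a covalent or kinetic trap.

If we get SAXS time, I will fit mixtures to the whole curve, with trimers and tetramers allowed, and distrust the average from I(0). AlphaFold Multimer runs with two to six chains can provide candidates only, and I will examine those over ipTM 0.85 for clashes and symmetry gaps.

The final entry needs species, concentration, buffer, redox state and variant. Today it says "47 kDa apparent, stoichiometry unconfirmed".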